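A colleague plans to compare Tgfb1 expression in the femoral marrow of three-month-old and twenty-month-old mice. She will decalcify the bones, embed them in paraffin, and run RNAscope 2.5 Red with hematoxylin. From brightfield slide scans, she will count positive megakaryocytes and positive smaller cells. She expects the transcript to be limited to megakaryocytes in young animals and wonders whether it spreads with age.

The staining can stay, but the scans would appear to confirm a restriction that the slides do not support. With this probe and preparation, megakaryocytes are conspicuous in brightfield while their neighbors' signal is hard to see. Under a mercury lamp and TRITC filter, the same red product shows up in most marrow cells. An apparent spread with age could therefore just be weak expressers becoming easier to see.

She should pair every brightfield field with a TRITC/Cy3 image, using one exposure suited to faint dots across both ages and a second, shorter one if megakaryocytes saturate. Each age needs matched dapB sections imaged the same way, so that background is not mistaken for expression. Diffuse or green-channel signal should be distrusted, especially over bone and erythrocytes.

For counts, I would begin by drawing cells in brightfield and tallying their fluorescent dots, with a cutoff that excludes over 99% of dapB cells. Any "not detected" call also needs a successful positive-control probe.

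I recommend proceeding with fluorescence scoring, and comparing the ages separately for fraction positive and signal per cell.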